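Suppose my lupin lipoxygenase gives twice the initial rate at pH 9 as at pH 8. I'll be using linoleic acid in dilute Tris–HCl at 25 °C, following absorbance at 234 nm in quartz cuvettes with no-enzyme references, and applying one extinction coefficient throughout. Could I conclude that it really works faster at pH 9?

Best answer: Using one conversion factor across several conditions is risky when those conditions affect the detection chemistry, because extra sensitivity looks like extra product. That happens in the FOX assay, where Tris at higher pH gives more colour for the same hydroperoxide despite excess acid, and each buffer and pH needs its own calibration.

Although its cause is unknown, that effect belongs to the iron and dye reaction, and your measurement has no such step. You are observing the product's conjugated diene directly, and the diene doesn't ionise over this range.

So yes, under your assay conditions. Subtract the reference rates, convert both initial slopes with 25,000 M⁻¹ cm⁻¹, and report the twofold difference.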